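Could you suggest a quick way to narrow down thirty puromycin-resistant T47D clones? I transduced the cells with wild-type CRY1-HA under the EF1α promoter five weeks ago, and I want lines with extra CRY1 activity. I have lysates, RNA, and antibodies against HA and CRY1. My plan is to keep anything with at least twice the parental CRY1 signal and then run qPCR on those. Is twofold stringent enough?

Drop the abundance cutoff altogether, even as a first pass. CRY1 represses its own gene and those of the PER proteins that protect it from degradation. A working clone can therefore have less total CRY1 than the parent despite abundant mRNA.

Advance every clone with full-length CRY1-HA, however faint. Measure DBP mRNA against parental and, ideally, empty-vector cells, using a nonglycolytic reference gene. Keep independent clones whose DBP reproducibly falls by more than the variation among controls. Evidence for the protein decrease is limited, so allow it without requiring it.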